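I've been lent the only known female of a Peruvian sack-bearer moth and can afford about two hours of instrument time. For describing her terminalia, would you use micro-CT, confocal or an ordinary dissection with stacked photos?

I'd dissect and take stacked photos, with the lender's written permission. That shows membranes and fine setae well, and compares directly with published figures.

Photograph the intact tip and save a leg for DNA. Clear the abdomen in cold 10% KOH, roughly overnight, then rinse gently and take publishable stacks before brushing or extending it. She may have pouches beside the papillae anales holding loose bristles, possibly a male's, which extension can expel. Extend slowly and save anything shed, each side separately, for comparison with male setae. Stain lightly with chlorazol black and spend your remaining time on ventral, dorsal and lateral stacks in fluid. Store her in glycerol to avoid flattening.

Choose micro-CT if cutting is forbidden, though a dry, collapsed bursa may show poorly. Confocal is good for fine cuticular detail, but still requires dissection for the internal parts.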